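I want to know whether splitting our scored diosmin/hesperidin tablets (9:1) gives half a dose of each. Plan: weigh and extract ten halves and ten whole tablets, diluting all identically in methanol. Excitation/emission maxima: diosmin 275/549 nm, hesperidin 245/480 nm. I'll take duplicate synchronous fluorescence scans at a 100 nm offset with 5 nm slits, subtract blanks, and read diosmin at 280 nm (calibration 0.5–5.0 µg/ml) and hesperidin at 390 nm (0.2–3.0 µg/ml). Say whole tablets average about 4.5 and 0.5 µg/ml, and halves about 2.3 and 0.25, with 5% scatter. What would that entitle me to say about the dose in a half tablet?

All four means lie within the calibration ranges, and the dilutions are identical, so I can compare them directly. Diosmin gives 2.3/4.5, or 51%, and hesperidin gives 0.25/0.5, or 50%.

Could the ninefold excess of diosmin contribute to the hesperidin reading? Any spillover would bias the absolute hesperidin figure, but with linear responses it would scale equally in halves and wholes and cancel in the ratio. To hide an uneven split, the two compounds would have to be segregated across the score line, which is implausible in a tablet pressed from one blend.

Taking the 5% scatter as a relative standard deviation, ten samples per group give a 95% interval of roughly two to three percentage points either side of each ratio. Most individual halves should fall within about 10% of their intended dose.

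I could therefore say that, for this batch and splitting method, a half tablet delivers half the dose of both diosmin and hesperidin, with about 5% variation between pieces.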